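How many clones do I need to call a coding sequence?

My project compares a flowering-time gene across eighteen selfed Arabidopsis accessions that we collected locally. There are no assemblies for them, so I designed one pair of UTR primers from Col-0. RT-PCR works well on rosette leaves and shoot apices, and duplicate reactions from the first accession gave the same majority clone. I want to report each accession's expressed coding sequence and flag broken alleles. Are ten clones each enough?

**Best answer:** The number of forward primers matters more than the number of clones. Use at least two on all eighteen accessions from the beginning.

A homozygous plant can have duplicated first exons that splice onto shared downstream exons. If the resulting transcripts have different 5′ UTRs, they can amplify so unequally that the scarcer one supplies most of your clones. Duplicate reactions will agree because they share the bias.

1. Search Col-0 for additional exon copies, extending many kilobases upstream. Copies that are identical in Col-0 may differ in your plants.
2. Design two non-overlapping forward primers in the 5′ UTR, one beside the start codon and one farther out. Run each in its own reaction with a common 3′ UTR primer, even where your present pair works perfectly.
3. Process leaves and apices separately, since copies may differ in expression. Clone products of every size.
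4. Start with about twelve clones per reaction and keep separate tallies. For a 95% chance of seeing a form at amplicon frequency f, you need n = ln(0.05)/ln(1−f) clones, which is 29 when f is 0.1. Extra clones improve detection but leave the bias intact.
5. Sort clones by coding sequence and UTR jointly. A rare variant with its own UTR hints at another copy. Check the other primer's clones before calling any singleton an error.
6. Call one sequence only if both primers support it and no alternative recurs, other than splice variants. Otherwise, sequence the genomic locus with its upstream region, match each transcript to a copy or allele, and report all confirmed forms.

To establish which form is most abundant, do 5′ RACE from a shared exon, which needs no gene-specific forward primer. Survey the accessions with copy-specific genomic PCR and verify absences by sequencing. Test suspected broken alleles by complementation, remembering that an intact coding sequence does not guarantee activity.

Evidence on how commonly primers reverse the majority is thin, and two that agree can still miss a divergent copy.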